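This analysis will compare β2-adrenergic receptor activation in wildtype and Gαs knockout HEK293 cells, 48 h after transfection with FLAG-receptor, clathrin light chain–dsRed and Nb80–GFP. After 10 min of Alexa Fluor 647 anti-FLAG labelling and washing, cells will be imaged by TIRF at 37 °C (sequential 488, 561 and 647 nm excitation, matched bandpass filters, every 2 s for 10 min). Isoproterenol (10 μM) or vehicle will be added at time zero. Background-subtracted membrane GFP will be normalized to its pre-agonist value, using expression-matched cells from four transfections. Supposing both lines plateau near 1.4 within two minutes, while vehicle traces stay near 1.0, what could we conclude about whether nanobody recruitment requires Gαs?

Nb80 binds the cytoplasmic face of the active β2 receptor directly, occupying the site that Gαs would use. Its movement from the cytosol into the shallow TIRF field therefore reports receptor conformation. Agonist-induced cell flattening could also brighten GFP, but the obvious route to that, cAMP signalling, is largely lost in the knockout, so it would hardly explain matching responses in both lines. Flat vehicle traces argue against drift or an addition artefact.

A rise of about 40% within two minutes in both lines would therefore show that Nb80 recruitment does not require Gαs. At this saturating dose, isoproterenol is sufficient to produce a receptor state that the nanobody can bind and stabilize.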